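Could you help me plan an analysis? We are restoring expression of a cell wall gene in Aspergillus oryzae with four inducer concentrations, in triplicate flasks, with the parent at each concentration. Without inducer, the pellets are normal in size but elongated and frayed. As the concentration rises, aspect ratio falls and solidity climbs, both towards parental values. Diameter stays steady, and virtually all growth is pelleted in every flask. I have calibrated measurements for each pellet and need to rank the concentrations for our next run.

Morphology number will do this job well.

It becomes unreliable when its components work against each other. That can happen when a smooth, stunted mutant regains normal hyphae in scattered patches, so that solidity drops and cancels the benefit of a lower aspect ratio. Your solidity climbs as aspect ratio falls, so both changes raise the score and both represent recovery. The score ignores size and dispersed growth, but neither varies in your cultures. You can follow the standard analysis.

1. **Clean the object list.** Overlay the outlines on a few photographs from each flask. Choose area cutoffs that separate pellets from debris and loose mycelium, apply them consistently, and discard mats and merged objects.

2. **Score every pellet.** Use MN = 2√A × S / (√π × D × AR), where A is projected area, S is solidity, D is maximum diameter and AR is aspect ratio. Base area and diameter on the same length unit. Values approach 1 as pellets become smooth and circular.

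3. **Summarise by flask.** Take one mean from each. Pellets that shared a flask are not independent, so your sample size is three for each strain and concentration.

4. **Compare with the control.** Find the difference from the parent grown at the same concentration, which allows for any effect of the inducer itself. Calculate a 95% interval from the flask means. Your target is the parental score, even if that is well below 1.

5. **Order the concentrations.** Put the smallest absolute difference first, and compare adjacent concentrations. With triplicates, close ones may be impossible to separate, and you should say so.

6. **Present and choose.** Graph the flask scores for both strains against concentration, and state any shortfall remaining at the best one. Take that concentration into your next run, preferring less inducer if there is a tie.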